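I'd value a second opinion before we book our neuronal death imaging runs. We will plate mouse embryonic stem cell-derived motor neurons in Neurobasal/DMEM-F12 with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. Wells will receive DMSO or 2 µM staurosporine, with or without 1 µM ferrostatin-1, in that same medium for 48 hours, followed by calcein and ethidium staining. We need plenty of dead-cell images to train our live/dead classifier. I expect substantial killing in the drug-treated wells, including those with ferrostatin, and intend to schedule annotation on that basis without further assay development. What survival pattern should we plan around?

Staurosporine at 2 µM for 48 hours is a severe insult for embryonic stem cell-derived motor neurons, and it mainly drives apoptosis. Ferrostatin-1 traps lipid radicals and does not block caspases, so I start out expecting heavy death with or without it.

Could this medium protect the cells? GDNF supports survival through kinase signalling, which staurosporine broadly inhibits at this dose. Mercaptoethanol helps supply cysteine for glutathione, which would matter greatly if the killing relied on blocking cystine uptake, as with erastin. Staurosporine does not depend on that route. Albumin in B27 might bind some drug, but I doubt it would neutralize such a generous dose.

Leaving out antioxidants could cause some oxidative death unrelated to the drug. The cysteine supply should limit that, and any remainder would show as somewhat better survival in vehicle wells given ferrostatin. It would not deprive the classifier of dead examples, provided cells are annotated by their staining.

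Then I wonder whether the deaths will be visible. Early apoptotic cells can retain calcein and exclude ethidium, but by 48 hours, with no professional phagocytes to clear them, many should have lost membrane integrity. Some will fragment or detach, and washing would remove more, so handling is the only practical threat I see to the image count. Surviving non-neuronal cells might contribute a few green profiles without changing the overall picture.

I would plan, with good confidence, around mostly live vehicle wells and extensive death in both staurosporine groups, with little or no ferrostatin rescue. I would book the imaging and annotation without further assay development, simply adding the dyes gently without a preceding wash so that the dead cells stay in the wells.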